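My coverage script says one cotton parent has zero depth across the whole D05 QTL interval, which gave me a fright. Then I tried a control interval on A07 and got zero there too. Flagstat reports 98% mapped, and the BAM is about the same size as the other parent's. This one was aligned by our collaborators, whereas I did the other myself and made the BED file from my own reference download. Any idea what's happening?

Almost certainly, the chromosome names in your BED file don't match those in your collaborators' BAM. Cotton references use various names, such as D05, Ghir_D05 or an NCBI accession, and many scripts report zero when they can't find one.

1. Run `samtools idxstats` on both BAMs and compare the names and lengths with each other and with your reference's .fai file. Use `samtools view -H` too, as the @PG lines often name the reference used.
2. If the names differ but the lengths match exactly, it is very likely the same assembly. Confirm that with your collaborators, then make a copy of the BED with their names and rerun, starting with the A07 control.
3. If the lengths differ, they used another assembly, and renaming would give you plausible depth over the wrong region. Realign to your reference, recovering the reads with `samtools collate` and `samtools fastq` if you don't have the originals.
4. If names and lengths both match, rebuild the index and run `samtools depth -r` on the control interval. Normal depth there points to the old index or your script's read filters.

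Nothing here suggests a real deletion. If you plan to call variants between the parents, I'd realign anyway, so that both have been through the same reference and pipeline.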